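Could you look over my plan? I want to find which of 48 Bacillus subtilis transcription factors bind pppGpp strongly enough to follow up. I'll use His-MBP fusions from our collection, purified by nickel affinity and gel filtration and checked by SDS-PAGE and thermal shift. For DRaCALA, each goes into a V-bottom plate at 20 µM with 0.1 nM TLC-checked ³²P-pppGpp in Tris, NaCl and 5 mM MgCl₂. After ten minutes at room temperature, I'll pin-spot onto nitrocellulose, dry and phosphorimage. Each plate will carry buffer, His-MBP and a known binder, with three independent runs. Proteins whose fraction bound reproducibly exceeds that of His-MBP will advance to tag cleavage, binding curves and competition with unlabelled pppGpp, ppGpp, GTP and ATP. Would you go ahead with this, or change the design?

Each labelled pppGpp molecule will spend ten minutes among an enormous excess of protein, so the fraction bound depends on protein concentration and affinity. At 20 µM active protein, a dissociation constant of 20 µM gives roughly half binding, and 200 µM gives roughly a tenth. That is a suitable window for choosing follow-up candidates, and ten minutes is normally ample for such interactions to equilibrate.

The tracer could be degraded during that wait, since magnesium supports contaminating phosphatases and the TLC check only establishes starting quality. However, these proteins have passed through two purification steps, the incubation is short, and transcription factors are not generally expected to hydrolyse the ligand. Trace contaminants that bind nucleotides could also give a signal, but His-MBP controls for shared background, while cleavage, titration and competition will test the individual hits.

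On spotting, protein sticks to the nitrocellulose while free ligand wicks outward within seconds. There is no wash to strip away weak complexes, and once the spot has dried, the label stays in place even if the protein unfolds. The known binder confirms that this separation works on each plate.

The proteins themselves might be aggregated, obstructed by MBP or occupied by a copurified nucleotide. Gel filtration and thermal shift make gross misfolding unlikely, although they cannot exclude the other two possibilities. Some factors may also need DNA or a partner to bind. These limits mean that a negative result does not prove absence of binding, but they do not undermine a search for candidates. Basic DNA-binding surfaces may attract pppGpp nonspecifically, which salt and magnesium reduce and the planned GTP and ATP competition should expose.

I would go ahead as planned. The remaining risks are a few missed conditional binders and some false positives that the second stage is designed to remove. I am fairly confident that neither justifies changing the screen.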